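When does an experiment begin for the cells in it? Give two yeast cultures the same dose of the respiratory inhibitor azide in glucose medium, but wash one without sugar beforehand. Particles inside the washed cells slow much less, and we don't know why washing protects them.

Or take a colorectal cancer line that normally forms colonies in soft agar. After several days in reduced serum it forms hardly any, even when the agar supplies full serum. That too is unexplained. Both outcomes are shaped before the test starts.

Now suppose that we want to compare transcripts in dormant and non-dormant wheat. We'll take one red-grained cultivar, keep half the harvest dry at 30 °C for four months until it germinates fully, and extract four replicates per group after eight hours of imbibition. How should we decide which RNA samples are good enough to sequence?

Our uniform imbibition is like the uniform dose or agar, and the warm months are like the wash or the lean culture. We needn't suppose a shared mechanism to suspect that the groups will arrive unequal. A quality rule suited to dormant grain might then discard every non-dormant sample.

We know what happens in red rice. Such afterripening takes about two units off the RNA Integrity Number, leaving 6 to 7, probably partly through storage damage. The seeds are fully germinable, but the deficit outlasts early imbibition.

Wheat needs its own measurement, so pilot both groups side by side before fixing a threshold. If it behaves like rice, agree with your facility to accept scores near 6, prepare all libraries by one tolerant method, and treat integrity as confounded with dormancy when you interpret them.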